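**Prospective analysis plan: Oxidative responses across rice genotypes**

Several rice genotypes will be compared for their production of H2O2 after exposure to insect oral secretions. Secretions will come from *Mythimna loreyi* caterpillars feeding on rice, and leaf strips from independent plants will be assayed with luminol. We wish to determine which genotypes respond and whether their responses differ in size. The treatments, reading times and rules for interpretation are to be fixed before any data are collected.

**Rationale.** The direct design, crude secretions against water, cannot support a negative finding. These secretions depress luminol emission on their own, even at 1:500, so an unchanging signal does not show that a genotype made no H2O2. Water-treated strips cannot resolve this, since omitting the secretions removes the trigger and the interference together.

**Procedure and analysis.**

1. The secretions will be dialyzed in tubing with a 3.5 kDa cut-off, and the material remaining inside will be used for all genotypes.
2. Water containing 2 µM H2O2 will be prepared with and without this material at 1:100, with no tissue, and read with luminol five minutes later. Reduced light will indicate that the preparation interferes.
3. Strips from every plant will be rested in sterile water and divided between two treatments.
4. After a pretreatment reading, one set will receive the dialyzed material at a final dilution of 1:100, and the other will receive water.
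5. Both sets will be measured at one, three and five hours.
6. For each plant and time, the response will be the change from baseline in treated strips minus the change in water-treated strips. Genotypes will be compared on this value, with plants as replicates.
7. Conclusions will refer to the high-molecular-weight fraction, because dialysis removes the small molecules.

**Is this certain to work?** It is not certain for every genotype. We can rely on these conditions to give measurable H2O2 in rice engineered to be highly responsive and to separate it from ordinary rice. Ordinary rice gives less, however, and a clear burst there is not assured. Nor is it established how much dialysis itself contributes, since 1:100 is nominally five times the crude 1:500 dose. That is why step 2 tests the preparation directly.

We will adopt the dialyzed fraction at 1:100 as the primary treatment and report the tissue-free readings beside the genotype comparison.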